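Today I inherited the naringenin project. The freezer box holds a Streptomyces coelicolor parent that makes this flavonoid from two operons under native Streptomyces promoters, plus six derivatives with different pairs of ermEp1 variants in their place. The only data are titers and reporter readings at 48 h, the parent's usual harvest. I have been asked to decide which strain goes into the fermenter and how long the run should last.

I cannot settle either question from 48 h alone. A strong reporter signal tells me neither when a promoter came on nor how long it stays on. These replacements could start production late and keep going for days after the parent stops. Half a day is my rough guess for the delay, but support for that is thin outside the system where it was seen.

So I need full curves first. I will grow all seven strains in triplicate and measure naringenin and dry biomass every 12 h, with extras at 18 and 30 h. I will go to 96 h, and further for anything still rising. The last negative and first positive samples will bracket onset, and each curve will set its own harvest.

To see whether transcription explains any lag, I will sample native and synthetic reporters alongside, using (sample activity − promoterless activity) / dry biomass, and check pathway RNA.

Balance is a separate question, so I also need single replacements. I will choose on peak titer, even if the winner has one unimpressive promoter.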